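Dear colleague,

Genotyping single nuclei from amplified transcripts is meant to reveal which cells in a tissue carry a mutation. Yet accepting every well-supported molecule with a valid cell barcode can yield too many mutants, even in lineages that should have none. Molecules joined during amplification, or misread barcodes, may be responsible.

Wildlife surveys have a similar weakness. Now and then an old dropping is judged fresh, or a distant call is placed inside the plot. Over repeated visits, vacant ground acquires residents. In both fields, ordinary cases offer so many openings for error that doubtful records need anchoring to firmer evidence. This brings me to your project.

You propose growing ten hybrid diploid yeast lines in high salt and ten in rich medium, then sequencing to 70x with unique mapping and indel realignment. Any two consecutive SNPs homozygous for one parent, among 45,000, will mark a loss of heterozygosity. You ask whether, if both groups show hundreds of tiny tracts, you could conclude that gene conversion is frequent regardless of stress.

Your many heterozygous sites correspond to the normal nuclei and vacant plots, and a homozygous pair to the doubtful dropping. Its two SNPs are hardly separate witnesses, since they may lie on the same reads. Errors would raise both totals, suggesting frequent conversion and perhaps obscuring a real effect of salt.

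So that conclusion would have to wait. Tracts with fewer than ten SNPs, above all two or three, can be artifacts in data as good as yours, with diploid genotyping the suspected cause. Begin by counting only unmerged runs of ten or more. Your firmer evidence will come from haploids, so sequence a complete four-spore tetrad from each of several lines. A genuine tract gives 4:0, while 2:2 or 3:1 contradicts it. Find the lowest SNP count from which contradictions cease, apply it to both groups, and leave unconfirmed shorter runs out of the comparison.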